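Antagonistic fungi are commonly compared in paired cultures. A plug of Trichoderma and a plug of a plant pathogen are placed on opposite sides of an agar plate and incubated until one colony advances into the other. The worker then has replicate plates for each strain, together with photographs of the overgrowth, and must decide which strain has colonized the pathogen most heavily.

Measure Trichoderma DNA in the entire pathogen colony, because photographs miss both mycelial thickness and buried invasion along the agar.

1. Collect every layer within the colony's outline.
2. Weigh, freeze and homogenize the material, and extract a weighed portion.
3. Run absolute qPCR for a Trichoderma-specific, single-copy target.
4. Fit Cq = a + b × log10(copies) to known standards, and calculate each sample's N = 10^((Cq − a)/b).
5. Multiply N by the dilution factor, elution volume/template volume and harvest mass/extracted mass.
6. Compare strains using one log10 total per plate.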